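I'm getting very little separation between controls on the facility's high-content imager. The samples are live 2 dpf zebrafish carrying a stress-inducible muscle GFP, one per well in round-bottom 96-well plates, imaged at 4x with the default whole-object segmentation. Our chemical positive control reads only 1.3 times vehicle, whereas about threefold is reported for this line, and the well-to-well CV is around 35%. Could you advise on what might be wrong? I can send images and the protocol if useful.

My best bet is the segmentation. A whole-object mask includes autofluorescent yolk and nonmuscle tissue, which pulls the ratio toward one, especially without background subtraction.

To test this, draw trunk regions by hand in Fiji on about ten existing images per control, choosing embryos lying on their sides. Subtract local background and compare mean intensities. If you approach threefold, build a trunk mask from brightfield, since a GFP threshold shifts with the response.

If separation or scatter remains poor, check these in order:

- Orientation and focus vary in round wells and probably explain much of your CV. Use anesthetized, dechorionated embryos in flat-bottom plates with agarose slots, and project a short z-stack.
- Saturation may be clipping the positives. Check the raw histograms and fix the exposure so the brightest trunks reach about 70% of the range.
- Induction may really be weak. Try fresh compound at three doses with the published timing. Add tricaine only for imaging, because it can suppress activity-dependent induction.
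- Transgene dosage may vary. Use stage-matched embryos from a homozygote outcross.

On the next plate, include a few nontransgenic embryos to measure autofluorescence, then photograph some controls hand-positioned under a stereoscope. Good separation there implicates the plate imaging, while 1.3-fold on both points to the treatment or line.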